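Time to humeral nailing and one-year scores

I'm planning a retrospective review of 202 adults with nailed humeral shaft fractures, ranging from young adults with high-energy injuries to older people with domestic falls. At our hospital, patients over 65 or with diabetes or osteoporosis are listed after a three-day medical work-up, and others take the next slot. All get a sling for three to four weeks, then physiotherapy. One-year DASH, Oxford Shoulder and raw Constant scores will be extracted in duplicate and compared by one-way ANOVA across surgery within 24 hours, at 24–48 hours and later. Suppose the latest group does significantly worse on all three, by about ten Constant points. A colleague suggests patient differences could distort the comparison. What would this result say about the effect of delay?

Consider how a patient ends up in your latest group. Anyone over 65, or with diabetes or osteoporosis, waits three days, so essentially all of them land there. Your two earlier groups contain only younger patients without those diagnoses. The listing rule builds in a difference that will not average out.

That difference bears directly on your outcomes. The raw Constant score gives 25 points to strength and 40 to movement, and it falls with age even in uninjured shoulders, with particularly low values in older women. Diabetes adds stiffness, and older rotator cuffs tolerate antegrade nailing less well. As a rough estimate, young and elderly patients could differ by 10 to 20 points with identical timing. If work-up patients make up most of the late group, that could supply your whole gap. DASH and Oxford scores also reflect age and comorbidity, so agreement across all three offers little reassurance.

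High-energy injuries could pull the early groups down through nerve damage or associated trauma. However, there is no reason for that to cancel the age effect, and many young patients will have recovered well by a year.

Your colleague is right. The result would show that patients selected for later surgery have worse scores, most likely because they are older and less healthy, and it would neither establish nor exclude harm from delay. Regression on all 202 cannot repair this for the work-up patients, because they have no early counterparts. I would restrict the timing comparison to patients aged 65 or under without diabetes or osteoporosis, check why any of them waited, and adjust for age, sex and injury severity, with normalised Constant scores as a supporting analysis. If few waited beyond 48 hours, you can only compare the first two windows, and should describe the work-up group separately.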